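If you worked on yeast prions, you would expect that putting the same tagged fragment into two strains keeps their comparison fair. But that fragment can abolish a mutation's effect on the size of protein aggregates. Possibly it draws in chaperones, which break aggregates up, and so compensates for the mutant's weakness.

A plant biologist might likewise trust a stain that gives consistent pictures. Yet MitoTracker Red can make mitochondria look longer than genetic markers do, for reasons still unproven, and every stained control shares the distortion. In both fields the reference sample has itself been treated, so nobody has seen the undisturbed state.

Now take a question about stroke.

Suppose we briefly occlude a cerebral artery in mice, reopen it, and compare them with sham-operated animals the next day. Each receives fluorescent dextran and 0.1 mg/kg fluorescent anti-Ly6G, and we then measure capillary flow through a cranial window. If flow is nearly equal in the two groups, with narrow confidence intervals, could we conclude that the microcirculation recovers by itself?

Again, every animal carries a probe that might act on the process under study. Our shams are like the stained plant controls, and our stroke mice like the yeast mutant, with a defect that the probe might relieve. Neutrophils can plug capillaries after stroke, and dislodging them would make recovery look spontaneous.

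We could conclude only that flow is similar after antibody. In amyloid model mice, this small, non-depleting dose can raise flow while wild-types show no rise, probably because neutrophil adhesion weakens. The evidence across labs is mixed, and extending it to stroke is conjecture until you check. Record both groups before injection, then track the same vessels after antibody or isotype control. If masking is occurring, you should see an initial gap that narrows specifically with anti-Ly6G. Judge recovery from the recordings made before injection.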